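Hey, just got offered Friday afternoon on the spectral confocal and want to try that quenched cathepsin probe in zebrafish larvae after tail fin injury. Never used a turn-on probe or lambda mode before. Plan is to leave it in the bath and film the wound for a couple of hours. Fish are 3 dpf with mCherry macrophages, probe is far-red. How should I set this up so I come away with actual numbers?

Aim to measure wound signal over time against controls. Try a quick pilot before Friday at 1 and 5 micromolar, since probe entry is the main uncertainty. Wounds seal quickly, so cut in probe and soak for 15 minutes before mounting.

Mount in 1% low-melt agarose with tricaine, free the tails, and cover with E3 containing probe and about 0.016% tricaine at 28 degrees. Aim for four or five each of injured, uninjured, and injured with inhibitor in a separate well (try 50 micromolar E-64d, starting an hour ahead). Match DMSO, at 1% or less.

Lambda mode records a spectrum per pixel, and unmixing needs references. Collect these at your final settings from a nontransgenic larva, an mCherry larva without probe, and activated probe in a wound at its brightest. Intact probe glows slightly and may have a shifted spectrum, so also record it on an uninjured fin just after adding it. Take both probe references in nontransgenic fish and subtract their autofluorescence. Use 20x, roughly 10 nm bins, and short stacks every five minutes. Leave plenty of headroom for brightening, then lock laser power and gain.

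From summed unmixed slices, measure mean activated probe intensity within 100 micrometers of the cut, avoiding pigment. If the two probe spectra differ in shape no more than replicates do, use just one and subtract the adjacent bath. Compare slopes, one per fish. An mCherry mask gives you the macrophage signal.

If time runs short, take two-hour endpoints in ordinary sequential channels, which separate mCherry and far-red well.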